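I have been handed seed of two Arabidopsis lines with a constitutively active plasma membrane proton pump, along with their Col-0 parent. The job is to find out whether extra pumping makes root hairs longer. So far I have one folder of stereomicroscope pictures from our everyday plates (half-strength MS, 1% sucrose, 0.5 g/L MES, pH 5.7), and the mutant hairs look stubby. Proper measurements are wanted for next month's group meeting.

Before measuring, I should ask where those protons go. They enter the agar, and 0.5 g/L MES is only about 2.5 mM, too little to hold the pH around these roots. Acidic medium shortens even wild-type hairs. My mutants could be stunting their own hairs, and with stronger buffer they might outgrow Col-0. Measuring more of the same pictures cannot tell me.

I will therefore sow all three genotypes on both our everyday plates and plates with 10 mM MES (1.95 g/L anhydrous), each adjusted to pH 5.7. The stronger buffer takes more KOH, and activated lines are sensitive to potassium, so I will match that too.

I will photograph everything on day three and measure several hundred hairs per group, with seedlings as replicates. Then I will calculate mutant minus Col-0 on each medium and test the genotype-by-buffer interaction. If the deficit vanishes or flips, that points to medium acidification.

Since 10 mM is only a working concentration, I will check whether the roots still acidify it. If so, I will try more, provided Col-0 grows normally.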